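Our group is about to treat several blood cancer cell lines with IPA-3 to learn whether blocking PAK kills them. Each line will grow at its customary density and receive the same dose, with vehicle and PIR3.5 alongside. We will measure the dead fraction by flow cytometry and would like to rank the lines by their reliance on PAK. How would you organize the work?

Death with PIR3.5 reflects that compound's own toxicity in a given line, which need not resemble IPA-3's side effects. It can barely harm one line and nearly wipe out another, so using it as a universal baseline could scramble your ranking. How often this happens is poorly known.

Begin by comparing vehicle with 5, 10 and 20 μM of each compound in every line, for your intended duration. Retain the isomer comparison wherever PIR3.5 is close to vehicle. Elsewhere, present its toxicity separately and infer nothing from it about IPA-3.

Use one density throughout, because cells in dilute cultures can accumulate more drug. Lines may still differ, so measure unstained samples after an hour, with excitation at 405 nm and detection at 450 nm. Relative internal concentration is (mean treated fluorescence − mean untreated fluorescence) / cell diameter³. Consult it before calling anything resistant.

Finally, confirm loss of PAK2 Ser141 phosphorylation relative to total PAK2 at two hours. Credit PAK only where a different inhibitor or depletion achieves similar suppression and similar killing.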